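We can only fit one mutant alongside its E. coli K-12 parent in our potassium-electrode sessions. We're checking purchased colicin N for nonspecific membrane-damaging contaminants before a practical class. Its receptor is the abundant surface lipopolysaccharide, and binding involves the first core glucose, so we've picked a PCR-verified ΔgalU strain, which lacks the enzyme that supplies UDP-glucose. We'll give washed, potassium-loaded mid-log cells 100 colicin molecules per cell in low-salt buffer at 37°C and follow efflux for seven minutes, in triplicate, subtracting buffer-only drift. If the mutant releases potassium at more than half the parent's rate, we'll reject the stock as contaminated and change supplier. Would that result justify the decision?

Your rule works only if pure colicin N would leave the mutant largely untouched, so the question is what else could make it release potassium. Spontaneous leakage from its weakened envelope is covered by your buffer subtraction. Greater sensitivity to detergents would exaggerate a contaminant's effect, but would still require a contaminant to be present.

The harder issue is whether the receptor is really gone. PCR confirms that galU is deleted, but GalU only supplies the sugar donor. The transferase that adds the first core glucose, WaaG, remains intact, and any UDP-glucose made by another route is available to it. K-12 carries the related protein GalF, whose weak activity is one plausible source. You therefore can't assume that the core is completely free of glucose.

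Would a small remainder matter? A cell has roughly a million or more lipopolysaccharide molecules, so glucosylation of just 1% would leave about ten thousand receptors for your 100 colicin molecules. A single open colicin channel can drain much of a cell's potassium within minutes, so efflux need not fall in proportion to receptor number. Binding might be slower, and a truncated core may also reduce the OmpF needed for entry, but neither effect guarantees a rate below half the parent's. A clean stock could therefore fail your test reproducibly in all three replicates.

So no, that result would not justify changing supplier. Use your one mutant slot for a verified ΔwaaG strain, which cannot attach the first glucose whatever donor is available, and keep the rest of the protocol. Substantial efflux above drift in that strain would be much better grounds for rejecting the stock.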